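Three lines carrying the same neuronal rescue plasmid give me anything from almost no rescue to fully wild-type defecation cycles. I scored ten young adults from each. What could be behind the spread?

Most likely it's ordinary variation between extrachromosomal arrays, assuming these aren't integrated.

- Copy number and expression differ between lines, and too much can impair rescue as well as too little.
- Mosaic animals may lack the array in the relevant neurons, such as AVL and DVB for expulsion.
- Ten animals can exaggerate differences, especially across days or temperatures.

Plot individual worms first. A mix of rescued and mutant animals within a line suggests mosaicism, while uniformly weak rescue suggests dose. Then score about 15 per line blind, ten cycles each, alongside array-negative siblings and N2 at the same temperature.

If two lines beat their siblings, you have rescue, and should report all three. Otherwise, inject at 5 and 25 ng/µl with an SL2::GFP reporter, or make a single-copy insertion.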